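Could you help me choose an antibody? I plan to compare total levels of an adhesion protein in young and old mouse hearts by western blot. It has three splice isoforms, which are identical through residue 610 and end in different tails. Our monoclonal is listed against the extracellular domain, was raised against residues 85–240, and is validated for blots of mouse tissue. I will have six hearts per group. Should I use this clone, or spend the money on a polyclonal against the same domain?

Compare the immunogen's range with the point where the isoforms diverge. Residues 85–240 lie wholly within the first 610, so all three proteins contain the entire immunogen. Your monoclonal is a sound choice.

A domain label can mislead when the immunogen continues into an alternatively spliced tail. The antibody may then need sequence that some isoforms lack, even though they all have the named domain. In that situation, you would group identical proteins, align them with the immunogen, and separately test any partial match that mattered. You have no partial matches, so there is no reason to build tagged constructs.

I would run the comparison as follows.

1. Collect the same region of each heart, and extract every sample in the same buffer with protease inhibitors. Measure the protein concentrations.

2. Run a dilution series of pooled lysate, using the blotting conditions recommended for the clone. Choose a load at which signal rises in proportion to the amount applied.

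3. Choose a gel percentage that suits the predicted sizes of all three isoforms. Alternate young and old samples across the lanes, and put a pooled reference on each gel if you need more than one.

4. After transfer, image a total-protein stain. Then block, probe with the monoclonal and its secondary antibody, and image without saturating any band.

5. Subtract local background and add together the specific isoform bands in each lane. You want total protein, so measuring only the strongest band would leave part of it out.

6. Divide each sum by that lane's total-protein signal, and scale to the pooled reference where needed. Compare the age groups with each heart counted as one replicate.

The polyclonal would offer no advantage in isoform coverage. Use the monoclonal you already have, and report the summed signal as total adhesion protein.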